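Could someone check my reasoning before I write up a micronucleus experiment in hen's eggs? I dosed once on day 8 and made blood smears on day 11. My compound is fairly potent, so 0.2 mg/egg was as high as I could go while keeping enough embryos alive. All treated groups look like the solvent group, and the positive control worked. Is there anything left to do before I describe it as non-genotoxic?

Writing "non-genotoxic" now could clear a compound that simply kills young embryos before it can induce micronuclei. That is a recognised risk whenever strong toxicity appears under 1 mg/egg. Your positive control shows that the assay worked, but it cannot show that your own dose was high enough.

Run it again with a single application on day 9, and still take blood on day 11. Above all, find the dose limit afresh. The older embryos may withstand anywhere from double to ten times as much, so explore beyond 2 mg/egg if it dissolves. Then test at least three doses up to the highest that leaves 40% or more alive, with both controls. Set up as many as 18 eggs for toxic doses so that you can score six survivors at 1,000 erythrocytes apiece.

Don't spread the treatment over days 8, 9 and 10, as that has not been shown to detect more. Experience with the later dose is also limited, so let your survival data tell you whether you have gained any room.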